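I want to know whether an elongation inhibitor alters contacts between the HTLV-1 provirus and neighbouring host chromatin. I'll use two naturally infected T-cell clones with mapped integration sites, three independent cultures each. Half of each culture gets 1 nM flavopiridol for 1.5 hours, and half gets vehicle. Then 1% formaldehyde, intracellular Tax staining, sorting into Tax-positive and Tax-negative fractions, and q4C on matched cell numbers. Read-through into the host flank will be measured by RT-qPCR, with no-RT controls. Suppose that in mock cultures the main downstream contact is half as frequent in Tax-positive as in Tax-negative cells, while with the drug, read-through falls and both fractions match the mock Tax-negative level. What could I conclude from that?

The comparison depends on Tax-positive meaning the same thing in both arms. Could flavopiridol deplete the sorting marker? It stops new transcripts being completed, but existing mRNA continues to be translated and Tax protein turns over on a scale of hours, so 1.5 hours should leave the gate largely intact. Any slight loss would move dim cells into the negative fraction. It would not fill the positive fraction with silent cells, which is what would be needed to mimic full recovery of the contact.

The treated positive cells are thus cells that were expressing the provirus, still contain Tax, and now have less read-through. Their contact frequency has doubled, while that of the negative cells is unchanged, which argues against a general effect of the drug on looping or library recovery.

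If this holds across cultures in both clones, I can conclude that flavopiridol restores the downstream contact, supporting reversible disruption by ongoing transcriptional elongation. Read-through is a plausible cause, although the drug does not separate it from transcription within the provirus itself.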